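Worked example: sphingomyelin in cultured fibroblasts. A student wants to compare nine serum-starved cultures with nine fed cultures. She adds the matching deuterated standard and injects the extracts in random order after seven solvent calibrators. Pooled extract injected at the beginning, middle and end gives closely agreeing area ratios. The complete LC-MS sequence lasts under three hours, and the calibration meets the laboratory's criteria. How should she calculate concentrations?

She should use her single curve. When sphingolipid measurements extend across plates and days, the response ratio can drift despite a matched labelled standard, and each sample then needs a nearby calibration. Here, every extract was injected within three hours of the standards, and the pool confirms that the response held steady. Further curves would have nothing to correct.

She fits R = a + bC with 1/C weighting, where R is area ratio and C is concentration, converts each extract using C = (R − a)/b, and compares the groups as usual.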